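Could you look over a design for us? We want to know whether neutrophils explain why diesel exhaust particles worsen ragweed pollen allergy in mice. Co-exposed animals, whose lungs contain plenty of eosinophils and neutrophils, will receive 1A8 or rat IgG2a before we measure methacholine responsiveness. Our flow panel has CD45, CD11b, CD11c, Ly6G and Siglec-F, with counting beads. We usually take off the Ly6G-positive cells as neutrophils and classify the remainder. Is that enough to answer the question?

Change the gating first, and make eosinophil number a planned readout. Anti-Ly6G can lower lung eosinophils along with neutrophils, which could make an eosinophil effect on responsiveness look like a neutrophil one. Nobody has established this for pollen allergy, so check it in your co-exposed mice.

1. Identify both populations without Ly6G. Your present gate would discard any eosinophils that carry it, and injected antibody can mask the epitope. Take eosinophils as CD11b-positive, Siglec-F-positive, CD11c-low and high in side scatter, and confirm both cell types on cytospins.
2. Compare absolute counts after 1A8 and isotype. If eosinophils are preserved, interpret the experiment as you intended.
3. If they drop, add anti-CCR3 (6S2-19-4), 100 µg intraperitoneally in 200 µL PBS, one day before challenge and two days after, with a rat IgG2b control. Verify that it leaves neutrophils intact and depletes eosinophils at least as well as 1A8.

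If 1A8 alone eases responsiveness, a neutrophil contribution is supported. If both antibodies ease it, the question remains open, and your first follow-up should be 1A8 against isotype in mice already lacking eosinophils.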